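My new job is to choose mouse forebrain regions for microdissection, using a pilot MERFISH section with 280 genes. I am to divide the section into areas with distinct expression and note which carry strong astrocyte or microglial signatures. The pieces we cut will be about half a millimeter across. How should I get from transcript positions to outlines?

Brain panels this size can yield many one-gene components when independent component analysis is run on 10 µm bins. My instinct to match bins to cells could therefore leave me labeling areas from isolated genes. At 40 µm, I can expect more multigene signatures, with anatomy and scattered glia still visible. I would go finer only for necessary detail, and only if glial marker sets and sensible clusters survived. Our cuts are far coarser than either grid, so I'll bin at 40 µm, cluster on the interpretable components and outline those clusters.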